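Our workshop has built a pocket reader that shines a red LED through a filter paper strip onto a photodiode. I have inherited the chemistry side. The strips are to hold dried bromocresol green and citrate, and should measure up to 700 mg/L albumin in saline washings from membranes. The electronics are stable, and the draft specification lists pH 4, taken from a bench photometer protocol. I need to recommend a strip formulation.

A photodiode still sees dye dried on paper, where borrowing the solution pH for its yellow blank may leave only a third to half of the attainable slope. My first strips will therefore carry 2.5 mM dye with 10 mM citrate at pH 5. As the evidence is slim, I'll calibrate pH 4, 5 and 6 together, three strips per level, after 15 minutes' development. I want the greatest slope that remains linear over our range. I'll then test stronger citrate cautiously, because surplus buffer can weaken or curve the response.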